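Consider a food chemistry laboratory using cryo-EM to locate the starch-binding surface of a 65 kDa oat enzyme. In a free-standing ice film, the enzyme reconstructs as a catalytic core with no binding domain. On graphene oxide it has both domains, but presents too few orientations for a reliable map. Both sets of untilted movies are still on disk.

The core-only dataset deserves another look, because its dominant particles can obscure whole enzymes in other orientations. Starting from all picks, discard the large core-only classes and repeat 2D classification with more classes. Keep detailed two-domain averages, however sparse, as 3D sorting may separate them less well. If they supply new directions, refine them with the intact graphene oxide particles. This strategy is little tested, so confirm that the binding domain stays clear. If directions are still missing, try tilting by 30–35°, which loses signal but sometimes improves such maps.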